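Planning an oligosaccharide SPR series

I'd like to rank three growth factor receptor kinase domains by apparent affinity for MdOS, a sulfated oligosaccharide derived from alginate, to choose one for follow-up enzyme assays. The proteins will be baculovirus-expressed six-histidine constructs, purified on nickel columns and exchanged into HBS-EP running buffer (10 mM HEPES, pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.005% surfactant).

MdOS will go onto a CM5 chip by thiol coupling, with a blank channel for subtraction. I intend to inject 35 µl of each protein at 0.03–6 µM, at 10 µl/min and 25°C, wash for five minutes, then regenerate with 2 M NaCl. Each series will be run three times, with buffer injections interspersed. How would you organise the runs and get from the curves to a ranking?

The histidine tags could bind a sulfated sugar if they were positively charged, but histidine's pKa is about 6 to 6.5, so six residues carry less than roughly one charge at pH 7.4. The 150 mM salt screens that, EDTA removes bridging nickel, and all three proteins share the tag. It should not affect the ranking.

Start with a few buffer and regeneration cycles. Run about eight roughly twofold dilutions per protein on the same surface, rotating protein order between the three repeats, and repeat one middle concentration periodically to track surface activity. Subtract the blank channel and then the buffer injections.

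Each injection lasts 210 seconds. Where curves plateau, fit plateau response against concentration for apparent KD and Rmax. Otherwise, fit association and the 300-second dissociation globally and inspect the residuals. Report a lower limit for KD if a series shows no approach to saturation.

Rank by mean apparent KD and take the domain with the lowest value forward, treating differences within replicate scatter as ties.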